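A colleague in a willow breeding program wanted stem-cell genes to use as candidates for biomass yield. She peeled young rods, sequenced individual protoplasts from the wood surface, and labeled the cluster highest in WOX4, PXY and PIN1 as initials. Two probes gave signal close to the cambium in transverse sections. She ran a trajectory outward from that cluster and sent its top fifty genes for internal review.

Choosing the origin by cambial markers is routine, but here it may select a differentiated cell type. Peeling takes away most initials, and in poplar the same genes are active in ray parenchyma. Her shortlist could describe rays, with their development drawn in reverse. The probes cannot exclude this, because rays penetrate the youngest xylem.

Before using the list, she should sequence laser-microdissected rays, vessels and fibers from matching internodes. Rays should come from the middle of tangential sections to avoid overlapping fibers, and will take roughly six times longer to collect. Each cluster should be named only when its best whole-transcriptome correlation agrees with its overlap in upregulated genes. She can then work backward from those endpoints to candidate ray and fusiform precursors, where meristem genes should peak.

Support comes from poplar and is inconsistent between laboratories, so willow needs its own check. If the cluster expresses photosynthesis genes and her probes follow rays in tangential view, she should call it putative ray parenchyma. If the evidence is unclear, she should leave it unnamed and remove the arrows.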